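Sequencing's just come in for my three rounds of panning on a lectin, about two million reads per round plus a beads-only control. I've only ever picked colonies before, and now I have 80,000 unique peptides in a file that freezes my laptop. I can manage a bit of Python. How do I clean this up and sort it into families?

Reduce the data to one table of counts, filter on enrichment, and cluster only the best few hundred to a thousand peptides. Eighty thousand rows is small for pandas, so the freezing probably comes from your spreadsheet or from opening raw reads.

If you're starting from FASTQ, stream it with Biopython or trim it with cutadapt. Keep reads with both constant flanks, the right insert length and insert base qualities of about Q20 or better, then translate and count. Discard stop codons, except TAG, which should be read as glutamine if you used a supE strain. Make one row per peptide and one column per sample, and convert to counts per million, adding a pseudocount of one before calculating ratios.

As a first pass, keep peptides with at least 10 to 20 reads in round three, a rise since round one, and five- to tenfold enrichment over beads alone. Merge rare variants into a sequence one nucleotide away if it is about a hundred times more abundant, since these are usually sequencing errors. Check the survivors with SAROTUP for known plastic binders, streptavidin binders and fast growers.

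For families, submit the top 500 to 1,000 unique sequences to GibbsCluster, trying one to ten groups with the trash cluster enabled. It handles motifs that sit at different positions. For fixed-length loops with aligned cysteines, hierarchical clustering in SciPy with a BLOSUM62-based distance also works well, while STREME is useful for finding short motifs against the control sequences. Avoid comparing all 80,000 pairwise, which really will exhaust your memory. Draw each aligned family with Logomaker and plot its total frequency across rounds.

Choose two or three members from each of the best families, trusting a group of related, rising sequences more than one abundant loner. Test them by phage ELISA with and without the lectin's known sugar, typically 10 to 100 mM for a monosaccharide, to see which are likely to occupy the carbohydrate site.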